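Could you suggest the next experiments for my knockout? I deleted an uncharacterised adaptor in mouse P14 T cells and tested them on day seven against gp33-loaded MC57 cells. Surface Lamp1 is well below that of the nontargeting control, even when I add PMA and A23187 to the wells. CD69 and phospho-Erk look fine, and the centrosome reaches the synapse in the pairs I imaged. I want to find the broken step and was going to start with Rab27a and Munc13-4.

Test target contact first. Your drugs substitute for receptor signals, but robust degranulation still depends on integrins engaging the target. Cells without talin signal and polarise their centrosomes normally, yet adhere and secrete poorly, so an adhesion or force defect fits everything you describe. Your images also include only the cells that managed to attach.

Start with the most informative plate. Give both genotypes no stimulus, drugs only, gp33-loaded targets only, or both, using 10 ng/mL PMA, 1 µM A23187 and a range of peptide doses. Add parallel wells with 10 µg/mL blocking anti-LFA-1 or its isotype control. Measure Lamp1 and CD69 after 90 minutes.

Then calculate:

Target-dependent component = Lamp1 (drugs + targets) − Lamp1 (drugs only).

If the knockout loses just this component, suspect contact. If its drugs-only response falls, suspect secretion, as long as controls respond well above unstimulated cells. Findings differ between laboratories, so verify both responses in your P14 controls.

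Next, count conjugates by flow. Label the two cell types differently, combine them 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Report double positives as a fraction of all T cell events.

Follow with beads coated with peptide-MHC, with or without ICAM-1 on the same bead. Failure to gain from ICAM-1 points to the LFA-1 pathway.

Should integrins be implicated, use an ICAM-1 adhesion assay for binding and DNA tension probes for pulling. Cells can bind without pulling, although the evidence for needing contact is firmer than that for force itself.

Do check your MC57 cells for ICAM-1. Without it, the antibody may do nothing while other integrins remain essential.

Move to Rab27a and Munc13-4 once contact passes. Meanwhile, write that the adaptor is needed for efficient target-induced degranulation despite proximal TCR bypass, with adhesion, granule delivery and fusion unresolved.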